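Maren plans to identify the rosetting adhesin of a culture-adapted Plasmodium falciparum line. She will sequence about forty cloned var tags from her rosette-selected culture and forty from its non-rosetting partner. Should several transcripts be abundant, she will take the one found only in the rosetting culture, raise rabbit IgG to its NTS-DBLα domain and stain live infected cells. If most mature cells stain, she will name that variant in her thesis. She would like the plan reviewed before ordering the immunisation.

The plan could pass both checks and name the wrong protein. An exclusive variant can stain on nearly all mature infected cells while rosetting is mediated by another, also transcribed weakly in the non-rosetting partner. This is known from one cultured line, and elsewhere the exclusive transcript does encode a binder. Forty clones also cannot distinguish absent from rare.

Maren should keep every abundant, enriched variant, whatever its head structure, make each NTS-DBLα and raise IgG to each. Alongside staining both cultures, she needs two functional assays.

For binding, she should incubate uninfected erythrocytes with each protein at 100 µg/ml for one hour on ice, then detect it with domain-specific IgG by flow cytometry, including known binding and non-binding domains.

For disruption, she should compare the antibodies at 0.1–100 µg/ml for one hour at 37°C, beside irrelevant and non-immune IgG. Blocking antibodies abolish rosettes at 10–100 µg/ml, but failure to block does not eliminate a binder.

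She should order immunisations for all candidates and name the variant that binds, most confidently if its antibody also disrupts rosettes.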